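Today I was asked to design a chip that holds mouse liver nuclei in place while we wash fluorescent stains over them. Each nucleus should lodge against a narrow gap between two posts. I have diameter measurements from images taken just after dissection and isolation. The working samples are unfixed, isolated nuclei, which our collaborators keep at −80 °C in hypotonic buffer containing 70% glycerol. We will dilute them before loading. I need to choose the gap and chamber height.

The natural first move is to make the gap a little smaller than the diameter in those images. But nuclei from this kind of storage can stay shrunken after dilution, so they might slip straight through.

For a first sketch, I will use 0.74 times the fresh width and, once I have measured it, 0.67 times the fresh height, adding headroom afterwards. These factors have only narrow support, from human nuclei attached to glass. Mouse liver may differ, and nuclei in flow may be rounder.

The final drawing therefore needs our own numbers. I will ask for one isolation to be divided, with at least 20 nuclei measured immediately and at least 20 after the usual freezing and dilution. Calibrated stacks in running buffer, in a plain chamber of the chip material, will give width and height separately. I will image again after the length of a staining run in case they recover.

The smaller thawed nuclei will set the gap, and the taller ones will set the ceiling.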